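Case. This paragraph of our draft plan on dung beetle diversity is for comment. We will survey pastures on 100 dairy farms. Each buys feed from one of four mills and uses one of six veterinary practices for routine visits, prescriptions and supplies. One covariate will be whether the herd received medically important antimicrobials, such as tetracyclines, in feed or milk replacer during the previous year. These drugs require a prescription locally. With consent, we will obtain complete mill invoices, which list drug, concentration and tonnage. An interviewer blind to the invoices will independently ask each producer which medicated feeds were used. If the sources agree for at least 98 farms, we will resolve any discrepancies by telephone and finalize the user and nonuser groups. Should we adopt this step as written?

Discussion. Your step treats agreement as evidence of accuracy, so the question is whether 98 farms could agree while many were misclassified. The interviewer could steer producers toward the invoices, but blinding prevents that. Producers could forget a medicated ration from the mill, but its invoice would expose the lapse, and your telephone call would settle it. Neither possibility threatens the plan.

False agreement needs something that both sources omit. Your definition covers feed or milk replacer, whereas the invoices cover only what the four mills sold. Research findings, though still thin, suggest that milk replacer and medicated powders to mix into it are often bought separately, and these farms already get supplies from their veterinary practices. A producer asked about medicated feeds may well think of mill deliveries and overlook what goes into the calves' buckets, especially if someone else rears them.

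A farm using tetracycline in milk replacer from its veterinarian could therefore have a clean invoice and give a sincere no. It would look exactly like a true nonuser, add to your agreement score and never receive a call. I cannot tell how common that is here, but even agreement on all 100 farms would not exclude it. Calf doses might matter less to pasture beetles than medication of grazing cows, but your covariate explicitly includes them, so these farms would still be in the wrong group.

Rewording the interview would help, although it would leave that route resting on memory alone. The prescription requirement offers something firmer. Any lawful use should leave a record with the prescriber, whoever sold the product, and you have only six practices to approach.

I am fairly confident that you should not adopt the step as written. Extend the consent to the practices' prescribing and dispensing records, and check them for drugs intended for feed or milk replacer during that year on all 100 farms, including those where both sources say no. Finalize the groups only after your calls have established whether any unmatched prescriptions were actually used.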